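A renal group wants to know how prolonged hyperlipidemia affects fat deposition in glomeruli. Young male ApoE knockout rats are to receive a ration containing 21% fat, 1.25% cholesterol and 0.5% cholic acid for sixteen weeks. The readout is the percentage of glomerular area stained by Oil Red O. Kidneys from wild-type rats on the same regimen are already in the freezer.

Each measurement requires a rat that reaches week sixteen, so:

Expected usable rats = number enrolled × S,

where S is the probability of surviving that long for that genotype on that ration.

The banked kidneys speak only to S in wild-type animals. Removing ApoE cripples lipoprotein clearance, and this ration can then cause sudden death within a fortnight, seemingly from fluid in the lungs. With S potentially zero, enrolling more rats cannot rescue the experiment. The ration has to change.

Use chow if its existing hypercholesterolemia in knockouts answers the renal question. Otherwise, screen a gentler ration, such as Western feed without cholate, in a few knockouts for at least a month. Assess respiration and activity at least twice a day, with lipids before feeding, at about five days and weekly. Persistently steep increases mean withdrawing the feed, labored breathing means euthanasia, and edema or emboli at necropsy rule the ration out.

Reports from different laboratories disagree, so S needs checking locally. Surviving the screen does not guarantee sixteen weeks, so observation must continue.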